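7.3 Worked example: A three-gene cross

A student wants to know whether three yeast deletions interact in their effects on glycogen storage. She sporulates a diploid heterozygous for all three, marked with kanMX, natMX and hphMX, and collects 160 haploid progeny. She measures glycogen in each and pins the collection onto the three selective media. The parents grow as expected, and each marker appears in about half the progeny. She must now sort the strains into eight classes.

Assign the classes directly from growth on the selective plates. Molecular confirmation of every segregant becomes necessary when a deletion carries dsdAMX, because D-serine selection can misclassify progeny while controls and ratios look normal. This cross is scored on G418, nourseothricin and hygromycin, so that concern does not arise.

The student needs only the ordinary PCR spot-check of about 30 strains spanning the classes, extending it to everyone at any locus with a confirmed error. She can then compare glycogen across the eight classes and fit the interaction terms as usual.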